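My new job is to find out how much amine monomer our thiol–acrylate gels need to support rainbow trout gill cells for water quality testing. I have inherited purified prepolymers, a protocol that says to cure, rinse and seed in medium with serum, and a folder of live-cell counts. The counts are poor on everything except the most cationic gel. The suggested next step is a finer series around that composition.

A finer series could just measure how much charge offsets leftover polymer or solvent, which probably survives rinsing. First I will dialyze cured gels, including neutral ones, against water changed daily for several days. After an hour in 70% ethanol, three PBS washes and equilibration in medium, I will seed them beside rinse-only and ethanol-only gels. If neutral counts rise until the cationic-to-neutral ratio nears one, I do not need the amine. The evidence is slim and comes from other cells, so this comparison must settle it for trout.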